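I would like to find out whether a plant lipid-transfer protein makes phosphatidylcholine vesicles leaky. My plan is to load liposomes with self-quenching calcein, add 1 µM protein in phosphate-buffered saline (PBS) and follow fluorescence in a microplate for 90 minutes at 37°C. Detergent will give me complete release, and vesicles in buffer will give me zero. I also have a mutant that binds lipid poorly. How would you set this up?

Check whether added protein changes your background before you fix the zero. In a microplate hemolysis assay, human red cells reportedly lyse in PBS alone, and seemingly less with bovine serum albumin (BSA). Liposomes may behave differently, but if your protein suppressed spontaneous leakage while causing some itself, subtracting buffer would understate its effect.

Run vesicles in PBS and in 1 µM BSA on the same plate as your protein and mutant. Express every well as 100 × (F − F0)/(Fdetergent − F0), where F0 is the starting fluorescence. Albumin binds lipids, so watch for it increasing leakage too.

If both baselines stay together near the start, either will do. If BSA is lower, repeat with an unrelated inert protein in triplicate, and use the protein baseline only if the two match. Otherwise, show both baselines. A weakened mutant may still cause leakage, so it should not be your zero.

Call the protein membrane-disrupting if it clearly exceeds both baselines or a confirmed protein zero, or if leakage increases with dose or drops specifically with the mutant.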